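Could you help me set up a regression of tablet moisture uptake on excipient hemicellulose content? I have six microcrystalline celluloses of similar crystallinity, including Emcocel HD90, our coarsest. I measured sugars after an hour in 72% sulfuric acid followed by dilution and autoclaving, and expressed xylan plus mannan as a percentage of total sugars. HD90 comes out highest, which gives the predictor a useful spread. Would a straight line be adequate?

Verify HD90 before fitting anything. Its agglomerates can remain partly undissolved after an hour, despite comparable crystallinity, so missing glucose could be creating your spread.

First, recalculate all six as recovery-corrected polymers per weighed dry mass. Next, ball-mill and dry HD90 and repeat with one-hour and four-hour swells at room temperature, alongside an easily hydrolysed grade. Expect appreciably more glucose with little change in xylose or mannose, but confirm this, as the timing is only lightly validated. Report any remaining deficit, possibly several percent. Then fit using the dry-mass values.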